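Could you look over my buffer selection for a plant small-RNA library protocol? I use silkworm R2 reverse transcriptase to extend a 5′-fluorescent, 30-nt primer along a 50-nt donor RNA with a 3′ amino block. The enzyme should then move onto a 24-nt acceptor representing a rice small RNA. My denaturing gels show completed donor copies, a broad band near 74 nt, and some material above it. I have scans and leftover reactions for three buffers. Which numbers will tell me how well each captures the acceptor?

You need the composition of the longer bands as well as their brightness. A reverse transcriptase can jump onto another donor despite the block, at its end or internally, and an internal landing could give 74 nt without any rice sequence. Free primer may also start directly at template ends. The evidence comes from one group II intron enzyme, so check whether R2 does this in each buffer.

1. Run no-acceptor and primer-plus-acceptor controls, and check annealing on a native gel.
2. Measure U, the completed donor signal including non-templated additions, and I, the intensity of each longer region. Make no length correction.
3. Excise and sequence those regions, amplifying without an acceptor-specific primer.
4. Among all reads from a region, find c, the fraction starting with a properly primed, complete donor copy, and a, the fraction in which such a copy continues into acceptor.
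5. Rank buffers by percent capture, 100 × Σ(I × a) / [U + Σ(I × c)].

Treat close rankings cautiously, since this weighting is unvalidated and amplification can skew it. Wherever both reads and controls show negligible side products, scans alone will do.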